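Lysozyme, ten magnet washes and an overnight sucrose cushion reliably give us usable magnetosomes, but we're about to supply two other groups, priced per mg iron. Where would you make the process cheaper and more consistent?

I'd check lysis first. Lysozyme can leave whole cells that persist through washes and cushion, so you could bill their iron as magnetosomes. At 90% lysis, the overstatement might be roughly a third, though this is only an estimate. Then target the washes and overnight cushion, since labour probably dominates your cost.

1. Count cells before and after lysing each batch, aiming for 99% lysis. If TEM shows cells in the product, disrupt and purify again before measuring iron.
2. If you can borrow a high-pressure homogeniser, try one pass near 700 bar for more uniform lysis without lysozyme. Repeat only as needed, since extra passes shorten chains. Otherwise, use chilled probe sonication.
3. Measure protein in each wash and stop at the plateau, possibly four or five. Fix the magnet geometry, volume and capture time.
4. Split a batch and omit the cushion from half. Drop it if protein per mg iron, TEM appearance and recipients' assays match over three batches.
5. Pool frozen pellets into larger lots, rejecting weakly magnetic cultures, to spread testing costs.

Agree release limits with both groups, including residual cells and, for cell work, endotoxin, and retain reference aliquots. Price on iron that passes those limits, allowing for labour and failed batches.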